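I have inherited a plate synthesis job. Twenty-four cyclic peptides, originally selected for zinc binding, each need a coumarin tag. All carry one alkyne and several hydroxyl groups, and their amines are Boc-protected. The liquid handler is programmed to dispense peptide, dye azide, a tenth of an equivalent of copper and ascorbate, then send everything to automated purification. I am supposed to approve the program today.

The zinc binding worries me, because a peptide that holds one transition metal may hold copper too. Boc only covers the amines. The remaining hydroxyls and amides could tie up so little catalyst completely, and I would be purifying a plate of starting materials. The program needs a copper ligand in its first run.

I'll add a reservoir of premixed copper(I) iodide and 2,2′-bipyridine. My first guess is 0.2 equivalents of each, plus 0.4 of sodium ascorbate. Wells will contain 8 mM peptide in DMF and two equivalents of azide, sealed under argon.

I'll also insert an LC-MS pause at two hours. Only wells showing a dye-absorbing peak at the combined reactant mass go forward, and slow ones get warmed to 60°C. For stubborn wells, I'll test whether that peptide inhibits a simple alkyne's coupling before trying more complex or TBTA.

Copper trapping is unproven, and experience elsewhere is mixed. Ligand-free duplicates of three wells will tell me whether the ligand matters for this library.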